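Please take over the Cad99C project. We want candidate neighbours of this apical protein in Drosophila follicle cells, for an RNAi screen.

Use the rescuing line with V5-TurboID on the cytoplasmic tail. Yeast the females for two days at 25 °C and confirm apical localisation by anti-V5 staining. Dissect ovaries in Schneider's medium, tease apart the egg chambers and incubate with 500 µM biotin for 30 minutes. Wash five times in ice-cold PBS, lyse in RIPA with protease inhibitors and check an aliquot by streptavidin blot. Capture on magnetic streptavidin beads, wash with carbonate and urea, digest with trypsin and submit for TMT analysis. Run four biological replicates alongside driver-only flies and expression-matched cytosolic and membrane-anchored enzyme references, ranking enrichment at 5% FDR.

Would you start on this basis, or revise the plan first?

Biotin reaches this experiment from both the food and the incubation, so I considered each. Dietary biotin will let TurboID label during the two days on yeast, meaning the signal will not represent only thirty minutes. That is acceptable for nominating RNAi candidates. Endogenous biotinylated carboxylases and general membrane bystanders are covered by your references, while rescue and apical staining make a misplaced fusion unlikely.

Could the incubation supply too much? Free biotin can compete for the beads when tissue is poorly washed, but five washes of separated egg chambers should remove most of it.

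Could 500 µM instead spread the label far from Cad99C? That would be a real risk with HRP or APEX2 and biotin-phenol, because peroxidases make radicals that, in excess, can reach distant structures such as the basement membrane. TurboID makes no radicals. It uses ATP to produce reactive biotin-AMP, which labels nearby lysines, and here it sits on the cytoplasmic tail, across the plasma membrane from any matrix. Generous labelling should mainly add cytosolic and membrane bystanders, which your expression-matched references discount.

I would start as written, with 500 µM biotin for 30 minutes.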